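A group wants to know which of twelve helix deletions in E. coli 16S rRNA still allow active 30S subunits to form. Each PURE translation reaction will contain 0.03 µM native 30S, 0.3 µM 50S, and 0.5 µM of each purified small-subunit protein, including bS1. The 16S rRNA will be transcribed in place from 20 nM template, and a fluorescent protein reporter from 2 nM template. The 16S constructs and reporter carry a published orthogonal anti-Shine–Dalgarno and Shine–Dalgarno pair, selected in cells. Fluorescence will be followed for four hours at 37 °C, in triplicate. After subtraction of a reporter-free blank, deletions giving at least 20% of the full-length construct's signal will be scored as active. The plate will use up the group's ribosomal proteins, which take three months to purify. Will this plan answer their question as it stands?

A deletion will be called active because its well fluoresces, so the plan depends on that fluorescence coming from newly assembled subunits. Competition between the two templates for nucleotides could lower the signal, but it should affect similar constructs similarly, and normalizing to full length largely absorbs it. Four hours allows ordinary fluorescent proteins to mature. Transcribed 16S rRNA lacks its natural modifications and assembles inefficiently, which is tolerable provided that nothing else makes much reporter.

Yet every well also contains native 30S subunits, fully modified and ready from the first minute, with a tenfold excess of 50S. What keeps them off the reporter? The only barrier is an orthogonal Shine–Dalgarno sequence selected in cells, where thousands of other messages compete for native ribosomes. Here the reporter is the only message. Shine–Dalgarno pairing helps initiation without being essential, and bS1 can recruit RNA independently of it. Orthogonality in cells therefore does not establish silence in PURE, where results differ between labs, with some seeing leak and others detecting none. Nor is 0.03 µM necessarily small. The proteins cap new subunits at about 0.5 µM, and if only a few percent of that becomes active, the two populations are comparable.

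The reporter-free blank cannot reveal this background, because it gives native subunits nothing to translate. If they supplied 30 of every 100 fluorescence units in the full-length reaction, a completely dead deletion would score about 30% and pass. All twelve could appear active, with closely agreeing triplicates. The actual leak cannot be predicted from these facts, but one large enough to cross the threshold is quite plausible, and discovering it afterward would cost three months.

The plate should not be run as it stands. The group should first spend a few small reactions comparing full-length 16S with a control containing everything, including reporter, except the 16S template. They should commit the remaining protein only if 20% of the difference clearly exceeds replicate scatter, and then use that same control as the blank on the plate.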